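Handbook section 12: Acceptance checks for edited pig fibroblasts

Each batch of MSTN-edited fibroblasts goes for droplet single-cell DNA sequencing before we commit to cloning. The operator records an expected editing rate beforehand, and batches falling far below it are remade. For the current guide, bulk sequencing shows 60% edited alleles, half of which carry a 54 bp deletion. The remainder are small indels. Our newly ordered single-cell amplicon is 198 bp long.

Recording 60% could get a good batch thrown away. Droplet sequencing can miss many deletions longer than about 40 bp in a short amplicon, although both primers still bind.

1. Take the bulk edited fraction, E = 0.60, and the share of edits that are long deletions, L = 0.50, to establish how much is at risk.
2. Calculate the shortened product. At 198 − 54 = 144 bp, it falls below roughly 170 bp, where recovery may be too weak for calling.
3. **Record E × (1 − L) = 30% until this amplicon is validated.** This assumes missed alleles are scored as unedited. Excluding them would give about 43%, so 30% is the safer expectation. Neither figure describes true editing.
4. Sequence one batch both ways and compare indel-length histograms, because this allowance rests on limited evidence. A shortage of only the 54 bp allele implicates the assay, while full recovery lets you restore 60%.
5. Treat wild-type and heterozygous calls cautiously meanwhile, since either can conceal the deletion.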